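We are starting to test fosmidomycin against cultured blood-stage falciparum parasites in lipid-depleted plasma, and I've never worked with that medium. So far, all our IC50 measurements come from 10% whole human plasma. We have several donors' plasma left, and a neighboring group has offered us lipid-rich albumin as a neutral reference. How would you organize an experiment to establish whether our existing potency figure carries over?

Plan for your IC50 to drop to roughly a third. It is easy to assume it will carry over, given the drug's minimal protein binding and the parasite's ability to make isoprenoids. But drug-treated parasites can keep prenylating proteins with prenols taken from their surroundings, and 10% plasma offers enough to matter. A drug-free growth check will miss this.

The albumin is no neutral reference, because it contains geranylgeraniol. Your depleted medium won't eliminate salvage either, possibly because extraction is incomplete or red cells contribute prenols.

Here is how I would proceed.

1. Keep donors separate, and delipidate half of each sample. Otherwise, differences between people may bury the effect.

2. Clear the solvent by dialysis, then make up the depleted medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. These restore nutrients needed for growth but won't restore the protection.

3. Divide your current IC50 by three and make that the midpoint of the new series. Go four twofold steps up and four down, widening it if the curve doesn't flatten at both ends.

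4. Test each pair side by side. Divide the whole-plasma IC50 by the depleted-plasma IC50, average the logarithms across donors and convert back to a fold change.

5. Add 5 µM geranylgeraniol to an extra series to verify salvage. Raise its top drug dose substantially, allowing for a shift of around fifteenfold in albumin medium.

6. Borrow a prenol kinase knockout if you can, and take its doses much lower, since it may be about ten times as sensitive in plasma. Expect no rescue and little change on delipidation. If both lines move equally, suspect something else, such as leftover solvent.

Trust your own ratios over my threefold forecast, which has a slim evidence base. Geranylgeraniol is only the likeliest protective lipid, and you shouldn't extrapolate to other antimalarials or to patients.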